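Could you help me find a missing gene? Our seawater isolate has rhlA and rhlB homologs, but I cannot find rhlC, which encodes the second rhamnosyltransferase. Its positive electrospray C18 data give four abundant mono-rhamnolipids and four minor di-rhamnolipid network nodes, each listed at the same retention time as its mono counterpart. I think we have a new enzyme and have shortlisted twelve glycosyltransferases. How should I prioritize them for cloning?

Before cloning, establish that the cells attach a second rhamnose at all. Electrospray can apparently do that to mono-rhamnolipids, and the resulting ions can form network nodes. Four weak signals that each coincide with a mono partner are suspected artifacts, so there may be no gene to find.

Start by overlaying each pair of traces, 146.0579 Da apart. Look for a separate, normally earlier di-rhamnolipid peak. If the heavy ion only mirrors the strong light one, provisionally assign the mono-rhamnolipid rather than treating it as a fragment.

Next, run mono and di standards to check resolution and retention, because real di-rhamnolipids can also lose sugar. Inject the pure mono standard at your extract's concentration and look for the heavier ion. The evidence for addition is narrow, so test your own source. Alternatively, purify a main peak and count its anomeric HSQC correlations, expecting one per rhamnose.

Rank your candidates only if a genuine di-rhamnolipid survives these checks. Otherwise, postpone cloning and report none detected, which does not prove the isolate cannot make them.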